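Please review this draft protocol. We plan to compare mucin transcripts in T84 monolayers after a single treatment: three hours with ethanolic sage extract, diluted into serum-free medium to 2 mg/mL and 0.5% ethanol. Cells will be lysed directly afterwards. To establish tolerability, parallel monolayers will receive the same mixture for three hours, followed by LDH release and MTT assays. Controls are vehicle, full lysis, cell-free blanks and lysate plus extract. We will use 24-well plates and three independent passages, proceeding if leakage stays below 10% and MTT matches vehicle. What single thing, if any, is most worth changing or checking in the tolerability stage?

Both of your assays register the formation of a reaction product, so the main question is whether sage extract could make damaged cells look healthy. The LDH assay measures enzyme activity in the medium, and a low reading could arise because polyphenols inhibit or precipitate released enzyme, or interfere with detection. Your lysate plus extract control tests exactly that, while full lysis gives you the scale against which to judge 10% leakage. Serum-free medium removes the usual background from serum LDH.

MTT measures reduction of a tetrazolium salt, which sage phenolics such as rosmarinic acid can accomplish without any cells. That could conceal a loss of metabolic activity, and the extract's colour could add absorbance too. Cell-free blanks of the treatment mixture will reveal both effects. A little extract might cling to the monolayer and escape that correction, but to pass a seriously damaged culture it would have to replace roughly the signal lost, while the separately controlled LDH assay also stayed low. That is a remote combination for the decision you are making.

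Cells could also be injured but not yet leaking at three hours. This would matter if you were allowing recovery or dosing repeatedly, but you collect RNA at that same moment, so you are testing the cells in the state in which you will sample them. Milder stress might influence mucin transcription, although that would be part of the response to the extract, and would not invalidate a comparison with vehicle. The vehicle control accounts for the 0.5% ethanol and serum withdrawal, and three independent passages are reasonable for a tolerability screen.

The credible routes to a false pass are already covered, and I see little remaining risk that overt toxicity would go unnoticed. I would change nothing in the tolerability stage, so run it as drafted and proceed if your criteria are met.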